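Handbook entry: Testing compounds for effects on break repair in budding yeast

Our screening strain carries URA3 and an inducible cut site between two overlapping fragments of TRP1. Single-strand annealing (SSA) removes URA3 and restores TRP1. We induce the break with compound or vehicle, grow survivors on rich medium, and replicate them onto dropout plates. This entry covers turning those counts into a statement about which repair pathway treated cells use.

The usual approach scores Ura− Trp+ as SSA and Ura− Trp− as end joining. Its flaw is that a colony can contain restored TRP1 and still fail on the replica. The entire double-negative class could be SSA, creating a false pathway switch. Evidence for this is limited to one fission yeast reporter, so check ours directly. Step 2 matters most.

1. Log double negatives as unassigned and pick them from the rich plate, where they grew without needing either marker.
2. Amplify and sequence the junction from at least 10–20 per condition, with parental and Trp+ controls. Intact TRP1 lacking the intervening DNA means SSA. Call end joining only from its own junction. Failed reactions stay unresolved because they identify no product.
3. Let f be the fraction of tested double negatives with the SSA product. To recover the missed events, calculate SSA = (Ura− Trp+ + f × Ura− Trp−) / all colonies, correcting for uninduced background. Give a binomial interval for f, and sequence more if rare pathways matter, since ten out of ten still allows a true fraction near 70%.
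4. Follow cutting by qPCR across the cut site against an uncut locus, because slower cutting alone can postpone repair.
5. Follow the restored junction by qPCR at several times, dividing by each culture's late value, such as 24 hours. This measures timing without requiring marker expression. Read it beside step 4, since normalizing does not cancel slow cutting.
6. Report survival, timing and junction type separately. Fewer survivors and late product with normal junctions support inefficient or delayed SSA, without implying extra end joining.
7. Restreak confirmed SSA clones without tryptophan and incubate longer. Recovery suggests a growth lag or reversible silencing.

If the sequences agree with the phenotypes, use the plate counts as they stand.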